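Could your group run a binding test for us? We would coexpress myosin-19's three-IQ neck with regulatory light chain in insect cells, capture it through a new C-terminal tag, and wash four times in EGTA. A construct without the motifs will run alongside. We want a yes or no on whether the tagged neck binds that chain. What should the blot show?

Yes, we can. Any wash may carry off the weaker members of a complex, making them seem never to have belonged. With this neck, calmodulin can go missing in EGTA, probably for that reason, despite apparently occupying most sites in the active motor. Anyone choosing chains for motility would need a calcium pulldown and add-back titrations, since loading up on regulatory chain can slow gliding.

Your question, though, concerns only the tight binder, which withstands these washes. Losing calmodulin won't change that answer. Provided that the tag doesn't interfere, expect a clear regulatory chain band with the neck and little or none in the control. We'll follow your protocol unchanged.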